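Compare something only with its absence, and its special feature inherits the credit for everything that comes with it.

A bacterial mutant given its missing gene may regain susceptibility to bacterial viruses when sugar switches that gene on. Yet the sugar can sometimes do this alone, with galactose probably bypassing the metabolic block. Cultures without sugar conceal that contribution.

In a light-producing assay for tagged protein in delivery particles, untagged particles also give signal, possibly by weakly activating the detection enzyme. A buffer blank contains no particles, so their light is counted as tag. Both controls remove too much.

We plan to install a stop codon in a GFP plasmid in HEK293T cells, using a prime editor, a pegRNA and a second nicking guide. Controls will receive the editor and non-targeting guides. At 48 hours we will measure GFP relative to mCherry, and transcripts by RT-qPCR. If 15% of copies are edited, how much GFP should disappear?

The control again drops an accompaniment, whose effects will be counted as specific.

| Case | Gets the credit | Comes with it |
|---|---|---|
| Bacteria | Restored gene | Sugar |
| Particles | Tag | Particle material |
| Editing | Stop codon | Nickase at the gene |

Expect the loss to run above 15%. It is a particular fact of this system, with no known mechanism, that a targeted nickase can lower protein without editing, even when RT-qPCR is flat. A hypothetical 20% background would leave 0.85 × 0.80 of the signal, a loss of 32%.

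No standard correction exists, so measure yours. Transfect a third group with H840A nickase lacking reverse transcriptase and both targeting guides. Calculate background as 1 − (nickase signal/non-targeting signal), and obtain efficiency by deep-sequencing DNA collected at the same time.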